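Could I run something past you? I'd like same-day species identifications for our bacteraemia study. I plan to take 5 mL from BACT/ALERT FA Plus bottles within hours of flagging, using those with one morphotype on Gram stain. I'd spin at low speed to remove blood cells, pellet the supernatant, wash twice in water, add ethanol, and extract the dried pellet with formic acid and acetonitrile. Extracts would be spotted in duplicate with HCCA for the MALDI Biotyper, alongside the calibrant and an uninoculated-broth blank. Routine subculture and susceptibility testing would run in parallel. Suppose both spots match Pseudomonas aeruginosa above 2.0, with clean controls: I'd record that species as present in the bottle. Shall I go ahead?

The first thing to consider is what travels with the bacteria from bottle to target. FA Plus bottles contain adsorbent polymer beads, which should settle with the blood cells during the slow spin, so the interference associated with charcoal media is not a concern. Some bacteria will be discarded in that sediment, especially clumping organisms, but a flagged bottle usually has plenty to spare. Poor recovery would tend to produce a low score or no identification, rather than a convincing match to the wrong species.

Haemoglobin and other blood proteins could carry over, and an uninoculated-broth blank would not reveal them. However, the water washes lyse residual red cells and remove much of that material, and what remains is very unlikely to mimic a Pseudomonas aeruginosa fingerprint. Fragile organisms may suffer during washing, but that again costs sensitivity. Ethanol followed by formic acid and acetonitrile is well suited to recovering the abundant proteins on which the match depends.

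A second organism could also go unnoticed. One Gram morphotype does not exclude two kinds of Gram-negative rod, and the spectrum may show only the dominant one. That would matter if you were declaring the culture pure, but you are only recording a species as present, and the parallel subculture should reveal most mixtures. Finally, although some close relatives are hard to separate by MALDI, P. aeruginosa is generally well resolved. Reagent contamination sufficient to give that spectrum should show in your blank.

I would go ahead as planned. With both spots above 2.0 and clean controls, the risk of wrongly recording P. aeruginosa as present in that bottle is low, and I am confident that the method supports the claim as you have worded it.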